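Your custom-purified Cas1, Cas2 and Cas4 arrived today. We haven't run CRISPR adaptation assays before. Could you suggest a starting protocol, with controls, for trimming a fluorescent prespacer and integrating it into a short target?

Start by testing trimming and integration separately, then combine them once both work. These are general starting conditions, so expect some tuning. Keep the proteins in single-use aliquots at −80 °C, and limit Cas4's exposure to air to protect its iron-sulfur cluster.

You will need two PAGE-purified prespacers, labelled at a 5′ end because trimming removes 3′ labels. Make one pre-trimmed to your native spacer length, typically a duplex of 22 to 26 bp with short 3′ overhangs. Give the other a roughly 15 nt 3′ overhang on the labelled strand, carrying your system's PAM complement just beyond the expected cut. The target should contain at least 60 bp of leader, one repeat and some spacer.

- Prepare 20 µl reactions in 20 mM HEPES pH 7.5, 1 mM DTT, 5 mM MnCl2 and 50 to 100 mM KCl, counting salt from the protein stocks.
- Preincubate 500 nM Cas1, 250 nM Cas2 and 500 nM Cas4 on ice for 20 minutes.
- For trimming, add 25 nM PAM prespacer. For integration, omit Cas4 and add 25 nM pre-trimmed prespacer and 100 nM target.
- Incubate at 37 °C, or warmer for thermophile proteins, sampling at 10, 30 and 60 minutes.
- Stop with 25 mM EDTA and proteinase K, add an equal volume of formamide, and heat at 95 °C for five minutes. Skip tracking dyes in the samples, since they can obscure fluorescent bands.
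- Run a 12 to 15% urea gel with labelled size markers. Trimming gives a discrete shorter band, and integration gives longer ones.

For controls, include no protein, Cas4 alone, Cas1 and Cas2 alone, a mutated PAM, no target, and EDTA in place of metal.

Some type I Cas4 proteins need Cas1 to cut, but in type V-A (Cas12a) systems Cas1 can block Cas4. If yours is V-A or unfamiliar, compare premixing with giving the PAM prespacer about 5 µM Cas4 alone for 30 minutes at 18 °C in 10 mM MgCl2, then adding Cas1, Cas2 and target. Titrate Cas4, since too much destroys the prespacer.

If you see smearing, try MgCl2 and less protein. If integration is undetectable, switch to a supercoiled array plasmid and junction PCR, which is much more sensitive. Either junction alone shows only half-site integration.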